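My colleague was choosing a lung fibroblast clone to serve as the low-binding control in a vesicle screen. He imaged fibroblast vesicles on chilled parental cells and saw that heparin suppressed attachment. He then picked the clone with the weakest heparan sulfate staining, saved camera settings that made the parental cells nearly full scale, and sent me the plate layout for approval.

That clone could be his strongest binder. Even when heparin inhibits attachment, native heparan sulfate can impede it, and its loss from fibroblasts or their vesicles can boost binding twofold or somewhat more. His settings would clip that increase.

He should compare heparinase-treated and mock parental cells at 4°C, verify removal by staining, and reset exposure on treated wells to stay linear up to fivefold control. If fluorescence per nucleus rises across paired repeats, his selection rule fails. The effect is inconsistent between laboratories, so he should also measure the clone directly.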